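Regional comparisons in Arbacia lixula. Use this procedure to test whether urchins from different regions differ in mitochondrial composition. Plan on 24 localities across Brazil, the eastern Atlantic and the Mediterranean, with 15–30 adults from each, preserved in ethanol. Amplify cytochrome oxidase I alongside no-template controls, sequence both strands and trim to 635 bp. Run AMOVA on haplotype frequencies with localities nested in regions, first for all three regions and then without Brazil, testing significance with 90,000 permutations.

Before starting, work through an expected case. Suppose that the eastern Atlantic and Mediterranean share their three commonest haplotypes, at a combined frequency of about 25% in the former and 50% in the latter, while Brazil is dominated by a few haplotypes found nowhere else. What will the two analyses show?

Your AMOVA treats all haplotypes as equally different, so it is worth asking whether ignoring mutational distance could hide the structure. That would matter most if nearly every animal carried a unique haplotype, leaving no frequencies to compare. Here Brazil has common private haplotypes, and the other regions differ twofold in their shared ones. You may understate how deeply Brazil has diverged, but you will still detect differences in composition.

High diversity also limits the size of the fixation index. If the three shared haplotypes are equally common, each rises from about 8% to 17%, giving an index of roughly 0.01 between the eastern Atlantic and Mediterranean. Uneven frequencies could raise that to a few hundredths. Small does not mean undetectable, though. With around 200 animals per region, 25% against 50% is roughly five standard errors. Because the regional test permutes whole localities, strong patchiness or very few localities in one region could weaken it, but a reasonable division of your 24 should suffice.

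Expect significant regional differentiation in both analyses. With all three regions, Brazil will raise the among-region component, to a rough 5–20% depending on its sampling and how strongly its haplotypes dominate. Without Brazil, that component should fall to roughly 1–4% but remain significant. Most variation will lie within localities in both cases. You would read this as a sharply distinct Brazil, plus a weaker but real frequency difference between the eastern Atlantic and Mediterranean.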